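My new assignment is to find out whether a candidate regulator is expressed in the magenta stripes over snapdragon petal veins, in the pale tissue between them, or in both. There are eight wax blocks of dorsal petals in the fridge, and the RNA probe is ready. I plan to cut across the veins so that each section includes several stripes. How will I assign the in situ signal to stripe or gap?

My first thought is to use a photograph of a fresh petal. But that gives me a curved surface, and I'll be scoring a thin slice. I'd like to see the stripes in the slice itself.

I would have guessed that fixative and alcohol had stripped out the anthocyanin, since it's water-soluble. That may put the loss too early. Snapdragon colour can survive into wax sections, then disappear somewhere in dewaxing and the in situ procedure. There isn't much evidence behind that, but if I load the slides straight into the dewaxing rack, I give up my chance to look.

So I'll photograph any stripes while the sections are in wax, log the slide, row and section, hybridize normally, and return to those sections for the signal.

Pale stripe margins could have leached already. If I want to claim that expression stops exactly where pigment does, I'll first bisect a flower down its midline and compare colour limits in fresh hand sections and mirror-image wax sections, allowing for thickness and shrinkage. Either way, no slide gets dewaxed until I've looked at it.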